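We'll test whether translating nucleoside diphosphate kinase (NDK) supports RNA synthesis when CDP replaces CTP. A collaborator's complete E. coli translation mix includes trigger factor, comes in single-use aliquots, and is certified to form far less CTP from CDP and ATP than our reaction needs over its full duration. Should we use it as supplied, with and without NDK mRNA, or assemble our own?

A plus-or-minus test becomes unreliable if the surroundings provide what is being withheld, since both arms then receive it. Serum possibly does this to a sphingosine kinase inhibitor, hiding its effect by giving cells the enzyme's lipid product.

The equivalent in translation mixes is host NDK, especially in trigger factor, where it can survive stringent repurification. It feeds the control with CTP, and the usual cure is to omit that chaperone and clean everything else.

But masking takes a background supply large enough to drive the reaction. Your certificate excludes that for the complete mix, chaperone included. Making your own would cost time and remove nothing that matters. Use the supplied aliquots, run the paired reactions, and attribute the gain with mRNA to newly translated NDK.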